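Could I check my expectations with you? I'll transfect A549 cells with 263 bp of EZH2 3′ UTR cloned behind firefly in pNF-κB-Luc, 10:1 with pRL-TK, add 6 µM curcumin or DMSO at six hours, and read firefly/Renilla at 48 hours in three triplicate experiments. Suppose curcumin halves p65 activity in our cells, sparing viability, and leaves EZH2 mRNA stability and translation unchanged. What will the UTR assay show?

A UTR reporter isolates post-transcriptional regulation only if treatment leaves transcription of the reporter alone. Here the backbone is pNF-κB-Luc, in which κB elements upstream of a minimal promoter drive firefly. Placing the EZH2 fragment behind the coding sequence leaves that promoter in control, so halving p65 activity should roughly halve firefly transcription regardless of the insert. Renilla is driven by the HSV thymidine kinase promoter, which is much less dependent on NF-κB and will not cancel the change.

Timing offers little protection. Curcumin is added at six hours, before much reporter has accumulated, and firefly protein turns over within hours, so the 48-hour reading reflects the treated state. NF-κB-independent transcription could soften the fall, but it would have to dominate to hide it, which is unlikely given the basal NF-κB activity of A549 cells.

Curcumin also absorbs blue light and could affect detection or the enzymes directly. After medium removal, washing and dilution into assay reagent, however, carryover from 6 µM should be minor beside a twofold promoter effect. DMSO is matched, and adding the drug after DNA uptake has begun limits differences in transfection, which Renilla largely corrects anyway.

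Firefly/Renilla should therefore fall to roughly half the DMSO value, perhaps somewhat above half, falsely suggesting repression through the EZH2 UTR. Insert-free pNF-κB-Luc should fall similarly, and normalizing to it should give a ratio near one. The better design is to move the UTR into a constitutive reporter such as pmirGLO and treat its empty vector in parallel, which should show no UTR-specific effect.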